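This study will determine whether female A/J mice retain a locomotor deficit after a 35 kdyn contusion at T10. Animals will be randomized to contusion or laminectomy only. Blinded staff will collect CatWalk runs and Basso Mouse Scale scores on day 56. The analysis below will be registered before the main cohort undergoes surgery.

The conventional first choice would be regularity index, followed by print position. We will report both descriptively, because intact A/J mice can have regularity near 50% and atypical paw placement, leaving mild injury hard to distinguish.

**Outcomes.** The primary outcome will be girdle support, defined as 100 × time supported exclusively by the forepaw pair or the hindpaw pair / time analyzed. Percentage time on four paws will be secondary. Both can shift despite already disordered stepping.

**Pilot.** The basis for this ordering is thin and confined to males. A day-56 pilot in females will check it before registration and supply the SD and group difference. Group size will be approximately 16 × (SD/difference)² for 80% power.

**Testing.** Each mouse with plantar stepping will contribute the mean of at least three continuous runs. We will compare contused animals with concurrent A/J shams at two-sided α = 0.05, with and without speed as a covariate.

**Interpretation.** Unchanged gait alongside reduced Basso scores will be reported as possible insensitivity of the readout.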